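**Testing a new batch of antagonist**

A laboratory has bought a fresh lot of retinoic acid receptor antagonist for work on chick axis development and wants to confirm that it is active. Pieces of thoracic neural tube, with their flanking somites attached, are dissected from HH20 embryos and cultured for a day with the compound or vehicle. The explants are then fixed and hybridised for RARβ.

A hasty verdict that this assay is invalid because it uses RARβ would discard good evidence. The gene underreports signalling in the late chick tailbud, where Crabp2 should replace it. These explants, however, contain trunk neural tube flanked by somites, a tissue in which RARβ works well.

Read the assay in the ordinary way. Develop treated and control explants together, check that they look healthy, and score neural staining blind. Clear staining with vehicle and a consistent reduction with antagonist indicate that the new lot is active.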